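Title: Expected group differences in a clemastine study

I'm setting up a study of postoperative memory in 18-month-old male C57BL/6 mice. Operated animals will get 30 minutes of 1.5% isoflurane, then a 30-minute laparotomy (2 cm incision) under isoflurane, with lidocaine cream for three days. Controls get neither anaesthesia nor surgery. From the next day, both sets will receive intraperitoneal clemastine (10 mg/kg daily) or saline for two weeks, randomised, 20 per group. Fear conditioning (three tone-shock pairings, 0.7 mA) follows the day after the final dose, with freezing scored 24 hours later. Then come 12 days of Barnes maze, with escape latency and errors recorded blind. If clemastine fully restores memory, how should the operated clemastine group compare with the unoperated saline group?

The memory you score starts with a mouse perceiving the tone and shock, is consolidated overnight, and finally appears as immobility, so sedation, pain or anxiety could enter at either end. Clemastine is a sedating antihistamine, but conditioning comes about 24 hours after the last dose, scoring at 48 hours, and the maze later still. Given rapid drug clearance in mice, substantial sedation is unlikely by then. Isoflurane and lidocaine will be long gone, the incision will have had two weeks to heal, and 0.7 mA is well above the detection threshold. A disturbance large enough to mimic memory should also show up as freezing before the first shock, or as longer maze latencies without more errors.

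Clemastine could also improve learning independently of surgery, since it promotes myelination and these mice are old. After only two weeks of dosing I would expect any such gain to be modest, and your unoperated clemastine group measures it directly.

Finally, some of the surgical deficit may fade before it reaches your readouts, with conditioning on about day 15 and the maze on days 17–28. Aged mice can remain impaired for weeks, but the gap may be smaller late in the maze. Your operated saline group shows how much remains, so spontaneous recovery need not be mistaken for rescue.

If clemastine fully restores memory, the operated clemastine group should perform about the same as the unoperated saline group, with similar freezing and similar declines in escape latency and errors. Operated saline mice should freeze less, take longer and make more errors than both. Your four groups support that reading as designed. Show that clemastine helps operated mice more than unoperated ones, and give the confidence interval for the remaining gap to support the word "fully".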